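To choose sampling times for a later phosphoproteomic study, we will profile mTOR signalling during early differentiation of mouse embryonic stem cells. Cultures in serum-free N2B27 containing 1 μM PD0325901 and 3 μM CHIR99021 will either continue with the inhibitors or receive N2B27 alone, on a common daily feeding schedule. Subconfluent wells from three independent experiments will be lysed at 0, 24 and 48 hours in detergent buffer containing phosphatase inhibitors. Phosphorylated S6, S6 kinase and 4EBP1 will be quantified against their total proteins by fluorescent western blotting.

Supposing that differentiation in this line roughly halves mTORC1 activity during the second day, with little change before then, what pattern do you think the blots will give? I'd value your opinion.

I expect similar phospho-to-total ratios in both arms at 0 and 24 hours, followed by a fall at 48 hours in the withdrawn cultures. Phosphorylated S6 kinase and S6 should drop to roughly half the level in time-matched controls. The change in 4EBP1 will probably be smaller, particularly at Thr37/46, which resists partial mTORC1 inhibition.

Since mTORC1 senses nutrients and growth factors, I considered whether serum-free medium could produce this fall through starvation. That would require the withdrawn cultures to exhaust their medium selectively. However, N2B27 supplies ample insulin, glucose and amino acids, both arms are fed daily on the same schedule, and the wells are subconfluent. The cells are also already in N2B27 at time zero, so they experience no serum withdrawal. Starvation is not a credible explanation here.

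Fluorescent blotting across three experiments should resolve a twofold change. For the phosphoproteomics, use 0 hours as the baseline, with 24 and 48 hours to bracket the decline.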